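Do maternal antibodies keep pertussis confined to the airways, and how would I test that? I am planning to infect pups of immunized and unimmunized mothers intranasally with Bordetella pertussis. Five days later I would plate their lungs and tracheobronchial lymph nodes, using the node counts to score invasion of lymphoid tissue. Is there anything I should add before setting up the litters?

Add pups for histology in both groups. Node colonies cannot score invasion: in young mice on day 5, some strains with functional pertussis toxin give at least a hundred per animal even though sections show organisms only on the node's capsule or in the tissue surrounding it. You could credit antibodies with blocking an entry that you never demonstrated.

Take littermates' nodes for imaging on the day you plate. Stain for the bacteria, B220 and CD3, add DAPI, and photograph the full area of each section at 40×. Record bacteria in each lymphocyte zone, at or just under the capsule, and in adjacent tissue.

Use several depths, and estimate how many interior organisms you could expect to see by multiplying colonies per node by the fraction imaged. Cut more when that comes to two or fewer. If antibodies reduce the burden, that group will need more searching before an empty interior counts for much.

Report the plates as live bacteria associated with nodes, and judge protection against lymphoid entry by comparing intact bacteria inside the B-cell and T-cell zones.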